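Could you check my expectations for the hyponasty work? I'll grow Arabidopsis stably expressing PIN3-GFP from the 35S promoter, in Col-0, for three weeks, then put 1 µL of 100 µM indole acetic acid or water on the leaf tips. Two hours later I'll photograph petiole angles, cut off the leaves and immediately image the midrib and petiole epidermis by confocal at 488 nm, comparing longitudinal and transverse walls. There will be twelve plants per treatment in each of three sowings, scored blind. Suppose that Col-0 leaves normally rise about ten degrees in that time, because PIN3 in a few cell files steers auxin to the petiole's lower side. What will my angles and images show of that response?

Your angles and images will describe a PIN3 overexpressor, and I wouldn't expect them to show the normal response reliably.

I first wondered about the GFP tag, but PIN3-GFP can be functional. The promoter is the real trouble. If bending depends on a few cell files directing auxin to the lower side, then 35S puts an efflux carrier into many cells that normally have little, giving auxin other routes. That is likely to weaken the asymmetry, so my guess is a rise of less than ten degrees, perhaps from an altered resting angle, though I can't predict the size. Water controls share the transgene, so they can't reveal what it has changed.

The images should show fluorescent epidermal membranes, but comparing those walls tells you where ectopic PIN3 sits, which needn't reflect its polarity in the steering cells.

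I'd use PIN3-GFP under its own promoter in a pin3 mutant, confirm that it bends like Col-0 grown alongside, and image the files that express it, using sections if they lie too deep.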